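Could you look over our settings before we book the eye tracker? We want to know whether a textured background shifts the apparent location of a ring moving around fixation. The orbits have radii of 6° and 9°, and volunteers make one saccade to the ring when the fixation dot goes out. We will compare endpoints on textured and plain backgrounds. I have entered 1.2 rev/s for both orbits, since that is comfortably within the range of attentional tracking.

Each endpoint comes from seeing the ring and then programming a saccade, and saccades to circling targets undershoot at easily tracked speeds. At 9°, yours could fall a third short, which you cannot interpret as apparent location.

Choose a tolerable ratio of amplitude to radius first. A ratio of 0.85 permits a linear speed near 20°/s. Divide by 2π times the radius, giving 0.53 rev/s at 6° and 0.35 at 9°, or 0.35 for a common rate. Evidence for this scaling is limited, so measure the ratio around both limits before committing.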